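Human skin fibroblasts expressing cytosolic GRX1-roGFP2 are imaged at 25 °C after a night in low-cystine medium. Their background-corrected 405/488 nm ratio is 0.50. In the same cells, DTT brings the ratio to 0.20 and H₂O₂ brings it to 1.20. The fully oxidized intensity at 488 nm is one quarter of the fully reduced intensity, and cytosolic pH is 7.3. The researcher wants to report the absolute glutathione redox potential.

**Question 1. What fraction of the sensor is oxidized, and is the reading usable?**

Use OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is the oxidized intensity divided by the reduced intensity at 488 nm. Here, OxD = 0.30/(0.25 × 0.70 + 0.30) = 0.632.

This lies within the reliable range of roughly 10–90%. Near either limit, you would repeat the measurement with a second sensor of overlapping range, using that sensor's own midpoint.

**Question 2. Which midpoint belongs in the calculation, and how would you establish it?**

Use that of the exact construct, about −290 mV for GRX1-roGFP2. It seems reasonable to borrow −280 mV from free roGFP2, because a catalyst cannot shift an equilibrium. Yet the fusion is a different protein, and an N-terminal glutaredoxin can alter the stability of the sensor's disulfide. The mechanism is unproven and the evidence for the exact size is thin, so measure it if possible.

Equilibrate purified free and fused proteins side by side for 2–3 hours in degassed pH 7.0 buffers containing graded ratios of reduced and oxidized DTT. Calculate each buffer's potential as −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV. Determine k and both endpoints afresh in vitro, convert the ratios to OxD, and fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Expect the fusion's curve to lie at more negative potentials, and do not discard a reproducible separation. A different linker, partner or orientation would need its own titration.

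**Question 3. What should be reported, and what would the borrowed value have done?**

Apply the same equation to the cells and subtract 59.16 × (pH − 7):

E = −290 + 12.85 ln(0.632/0.368) − 59.16 × 0.3 ≈ −301 mV

Report this with the construct, the midpoint and the pH. Using −280 mV would give −291 mV, about 10 mV too oxidizing. That offset would cancel in a fed-versus-starved difference measured with this one sensor, but it remains in absolute values and in comparisons between constructs.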